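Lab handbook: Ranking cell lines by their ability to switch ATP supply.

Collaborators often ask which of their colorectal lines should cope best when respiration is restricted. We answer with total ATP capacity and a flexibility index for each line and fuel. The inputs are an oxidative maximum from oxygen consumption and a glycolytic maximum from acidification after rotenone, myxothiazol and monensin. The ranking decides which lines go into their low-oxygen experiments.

Both outputs inherit any error in the glycolytic maximum. After these drugs, cells without sugar can show around a sixth of the glucose value, enough to suggest considerable flexibility where there may be none. Evidence for that size is narrow and the cause is unsettled, so measure it for every line.

1. Plate glutamine-only and pyruvate-only wells beside the glucose wells and cell-free blanks. Keep starvation, injections and timing identical. This step matters most, because blanks cannot reveal a signal that requires cells.
2. Take all glycolytic maxima from the same period after monensin. Glutamine wells can read zero before the drugs, so their baseline is no substitute.
3. Subtract the blanks and divide acidification (mpH/min) by each medium's buffering power (mpH/pmol H⁺), since media differ in their pH response to acid.
4. Remove respiratory acid, about 0.95 times mitochondrial oxygen consumption for glucose at pH 7.4. Full inhibition makes this term zero, so the unexplained signal survives it.
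5. Convert at one ATP per proton and divide by protein to make wells comparable. The conversion assumes negligible growth and is fully validated only for glucose.
6. Record the glucose result G, each sugar-free result B, and B/G. Label B "apparent capacity", because it does not show that either fuel supports glycolysis.
7. Calculate G − B within each independent experiment. Present it as a sensitivity estimate, because the background may differ with glucose present. Leave pre-drug rates alone.
8. Compute total capacity (glycolytic plus oxidative maxima) and flexibility with and without B. Recommend lines whose positions hold, and mark any that swap places as unresolved.
9. If absolute values matter, measure lactate and proton release over one interval in glucose and glutamine wells. Acid exceeding lactate by about B with glucose favors subtraction, while agreement argues against it. Avoid pyruvate here, because it can become lactate without net acidification.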